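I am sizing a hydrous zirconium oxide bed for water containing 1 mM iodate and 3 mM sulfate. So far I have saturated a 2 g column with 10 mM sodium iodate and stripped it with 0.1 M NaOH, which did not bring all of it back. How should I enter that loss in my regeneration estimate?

The amount of iodate that resists alkali depends on how it was loaded, so your loss transfers neither as a percentage nor per gram. More dilute feed containing sulfate leaves very little, possibly because sulfate occupies the resistant sites.

Load fresh oxide with your actual water until the outlet settles at the feed concentration. Sum (feed concentration − outlet concentration) × fraction volume, keeping negative terms. Rinse briefly, strip exhaustively with 0.1 M NaOH, and divide the iodate released by that sum. Expect lower capacity but nearly complete recovery, though the first cycle may fall short.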